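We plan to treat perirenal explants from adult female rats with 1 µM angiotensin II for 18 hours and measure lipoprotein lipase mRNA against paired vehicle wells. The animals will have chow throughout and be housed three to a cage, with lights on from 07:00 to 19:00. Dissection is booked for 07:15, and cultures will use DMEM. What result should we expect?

Your incubation is tightly defined, but it begins with tissue caught at one moment in a changing routine. Whatever state cells have reached can follow them into an experiment. Yeast kept longer in slow continuous culture, for unknown reasons, can survive less well when later brought near zero growth.

Your counterpart to that holding period is the night just ending. I suspect that you will see little suppression, and could mistake this for a sex difference.

That prediction rests on males. Even when they feed freely, their perirenal fat shows no detectable fall in this mRNA if collected at lights-on or mid-dark. It responds if collected six or twelve hours after lights-on, probably because more phospholipase C β4 is available to carry the signal. The window is not established for females, so pilot 13:00 alongside your dawn collection, keeping food available and culture times equal. Compare the paired hormone effects between the two groups, and use 13:00 for the main experiment if it gives the clearer suppression.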